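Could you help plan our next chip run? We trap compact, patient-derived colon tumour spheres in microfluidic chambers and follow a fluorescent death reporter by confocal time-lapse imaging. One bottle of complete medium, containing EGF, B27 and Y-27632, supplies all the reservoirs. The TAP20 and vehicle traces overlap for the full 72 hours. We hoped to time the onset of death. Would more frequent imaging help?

Change the reservoirs first. You are continuously supplying Y-27632, which can abolish the core death you want to time.

Flush formed spheres, then perfuse four groups: vehicle, TAP20, vehicle plus Y-27632, and TAP20 plus Y-27632. Confirm that withdrawal preserves viability and compaction. Track cores against their matching vehicles for 72 hours. A response confined to supplement-free chambers reveals masking. Reports are sparse and inconsistent, so your chip needs this check.

Keep the medium rich, since compact spheres generate gradients themselves and glutamine withdrawal has unpredictable effects. If traces stay flat, examine TP53 function, which killing seems to need, and test whether TAP20 suppresses starvation-induced ATF4.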